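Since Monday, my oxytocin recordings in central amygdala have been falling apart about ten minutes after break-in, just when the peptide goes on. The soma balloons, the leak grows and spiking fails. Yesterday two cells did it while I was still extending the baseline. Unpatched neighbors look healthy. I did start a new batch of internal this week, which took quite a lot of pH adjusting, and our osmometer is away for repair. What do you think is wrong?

Your new internal is probably hyperosmotic. Repeated pH adjustment adds solute, so the cell draws in water as it dialyzes. Two cells failed before oxytocin and the neighbors look healthy, which points to the pipette solution.

1. Extra KOH and acid are the likeliest cause. Remake the internal at about 90% of final volume, approach pH 7.25 to 7.3 with KOH without overshooting, then top up.
2. A weighing, stock or volume error is next, and could explain the awkward titration. Check the calculations, hydrates and salt forms, especially ATP, EGTA and HEPES, before remaking it.

The quickest test is to alternate the new batch with an old aliquot or a neighbor's proven internal in the same slices, recording for 20 minutes without peptide. If only the new batch causes swelling, discard it.

Take samples of both internals and your ACSF to another lab's osmometer. Aim for about 285 to 295 mOsm inside, roughly 10 to 20 below the ACSF. Don't dilute the suspect batch by guesswork, since its composition may also be wrong. Borrowed internal will keep you going meanwhile.

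If proven internal also causes swelling, make fresh ACSF in case it's dilute, and check that no positive pressure remains on the pipette. Exclude the recordings made with the suspect batch, including their baselines.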